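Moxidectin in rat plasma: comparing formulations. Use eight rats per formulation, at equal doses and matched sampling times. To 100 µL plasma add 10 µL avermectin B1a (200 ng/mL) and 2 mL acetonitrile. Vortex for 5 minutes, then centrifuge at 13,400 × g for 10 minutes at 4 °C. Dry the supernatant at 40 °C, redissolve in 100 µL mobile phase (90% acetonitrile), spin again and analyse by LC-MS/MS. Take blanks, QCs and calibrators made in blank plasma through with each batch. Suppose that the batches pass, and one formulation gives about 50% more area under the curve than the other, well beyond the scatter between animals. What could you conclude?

My first thought is about the discarded pellet, because moxidectin is very lipophilic and travels bound to plasma proteins and lipoproteins. Could one extraction leave much of it behind? That binding is noncovalent, though, and twenty volumes of acetonitrile with five minutes of vortexing should denature the carriers and dissolve the drug readily. The liquid held in the pellet is only a small fraction of the roughly 2 mL total.

I then ask what a loss would have to look like to create this result. A constant fractional loss would affect the plasma calibrators equally and cancel. I would need recovery to be about a third lower in one group than in the other. Concentration-dependent trapping on that scale is implausible with trace drug in so much solvent, and it would show up in the calibration curve and the low and high QCs.

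I also wonder whether an excipient could alter ionisation in one group, since avermectin B1a need not coelute with moxidectin and blank plasma contains no vehicle. But it would have to reach substantial plasma levels and distort the signal over much of the profile. Nothing here suggests that, and steady internal standard responses across the groups would make it less likely still.

I would conclude that the difference is real: at equal doses, one formulation gives about 1.5 times the plasma exposure over the sampled period. If sampling captures most of the terminal tail, that means roughly 50% greater relative bioavailability, assuming similar clearance. If substantial tails remain, some of the difference could reflect faster release rather than greater eventual absorption.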